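A hasty reader, seeing that HIV integrase mutants neither bind RNA nor support normal maturation, would conclude that maturation needs RNA binding. But those mutants also lose hold of the host protein INI1, and either loss might be responsible.

Fly geneticists face a similar trap. Replacing part of the receptor Robo3 in an attempt to stop its cleavage abolishes binding to a helper that increases its surface abundance. In both cases, a supposedly precise alteration has a second victim.

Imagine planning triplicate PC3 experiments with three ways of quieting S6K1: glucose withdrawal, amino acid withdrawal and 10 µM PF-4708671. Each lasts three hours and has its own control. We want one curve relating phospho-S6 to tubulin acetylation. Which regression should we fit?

A single curve treats lost catalysis as the whole story, just as the hasty reader treats lost RNA binding. The drug's second victim may be dephosphorylated S6K1, a suspected supporter of acetylation. Stress generally increases acetylation, while the drug decreases it in this line, so pooling could flatten two real effects into apparent indifference.

Fit the treatments separately. Stress takes Thr389 phosphorylation down along with activity, but PF-4708671 pushes it up, so equal phospho-S6 guarantees neither an equivalent kinase nor intact non-catalytic roles. Measure phospho-Thr389 and total S6K1 in the same lysates. Divide each acetylated-to-total tubulin ratio by its own control's, and plot that fold change against both phosphorylation signals, keeping the drug out of any stress average.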